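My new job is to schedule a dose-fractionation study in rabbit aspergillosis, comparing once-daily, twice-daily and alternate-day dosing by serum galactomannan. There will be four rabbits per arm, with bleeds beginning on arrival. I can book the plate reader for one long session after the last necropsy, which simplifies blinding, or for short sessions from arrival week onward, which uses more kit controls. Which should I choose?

Both give me the same numbers eventually, so I should ask whether any number would change what I do. One that shows a subject to be unusable would, provided it arrives before that subject is committed. Otherwise I am left choosing between misleading data and missing data.

The pre-infection galactomannan index is such a number. Some uninfected rabbits run persistently high, and the reason isn't known. If two landed in the alternate-day arm, I might blame the long dosing interval and choose the wrong exposure measure. Excluding them would leave two animals. I can't count on subtracting their baselines either, since a nearly saturated assay masks change.

So I'll book short sessions, and read baselines while I can still swap rabbits. The first goes in acclimatization, before catheters, with a cutoff written down beforehand. I'll start from 0.5 and check it against our uninfected animals. Positives get a fresh bleed, and persistent ones get replaced. Another session goes within a day before inoculation, with randomization waiting on its results. If positives turn up, I'll test feed, bedding, fluids and antibiotics as possible sources.

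After that, one blinded batch will do, and any rabbit that first turns positive after inoculation stays in.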